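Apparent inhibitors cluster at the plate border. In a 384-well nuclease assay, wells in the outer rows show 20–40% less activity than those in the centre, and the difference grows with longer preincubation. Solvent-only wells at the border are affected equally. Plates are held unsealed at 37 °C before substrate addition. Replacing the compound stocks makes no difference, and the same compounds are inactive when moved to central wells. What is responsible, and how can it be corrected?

This is an edge effect, almost certainly caused by evaporation during the unsealed preincubation. Outer wells lose water fastest, concentrating salts and other components and reducing nuclease activity. Temperature gradients may contribute.

Seal plates during every incubation, spin them briefly before unsealing, and use a humidified incubator. Shorten the preincubation to about 15 minutes, or perform it at room temperature if binding allows. Bring plates and substrate to the same temperature before starting, and avoid stacking plates.

Confirm the correction by comparing sealed and unsealed plates containing enzyme and solvent in every well. Weighing them before and after incubation will reveal water loss. If the pattern survives sealing, suspect uneven heating and use a plate heating block.

Should a border effect remain, fill the outer two rows and columns with buffer and use the inner 240 wells, increasing the assay volume if possible. Distribute controls across the plate, and retest compounds previously screened at the border, since those results are unreliable.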